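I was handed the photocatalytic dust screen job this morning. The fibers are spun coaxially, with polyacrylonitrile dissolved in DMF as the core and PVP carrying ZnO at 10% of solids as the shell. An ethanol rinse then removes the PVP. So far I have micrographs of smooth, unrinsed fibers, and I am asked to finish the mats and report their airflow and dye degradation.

Does the ZnO need to go on separately? That matters with an uncured silicone core, where particles in the shell can leave an airtight film after curing and washing. There I would cure, wash and only then attach them under UV. My core, however, is polyacrylonitrile, which solidifies as its solvent evaporates. There is no curing reaction to disturb and no liquid resin waiting inside the shell. I will keep the ZnO where it is, dry and rinse the mats as planned, and measure retained ZnO, airflow and dye loss against plain controls.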